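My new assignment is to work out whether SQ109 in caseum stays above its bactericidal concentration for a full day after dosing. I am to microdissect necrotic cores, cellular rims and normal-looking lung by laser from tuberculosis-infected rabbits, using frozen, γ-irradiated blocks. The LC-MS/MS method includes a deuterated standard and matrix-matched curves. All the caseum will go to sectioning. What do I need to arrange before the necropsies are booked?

I can't just draw the target across a raw time course. Microdissected rims show some tenfold less SQ109 than homogenized cellular lesions, and uninvolved lung some 2.5-fold less than its homogenates. My standard goes in too late to expose that, and working faster won't remove it. I could end up declaring that coverage ends too early.

So I need unirradiated homogenates from these same rabbits, closely matched to what I cut. I'll fit homogenate divided by microdissected concentration for each tissue and check that it stays consistent across animals and times.

Caseum will have no such reference. Cellular lesion is its nearest relative, so I'll multiply by that factor, with no assurance that it is right. I'll also try a quarter, a half and double that value as my working range.

SQ109 is nearly gone from excised caseum after a week. Whether minutes matter is uncertain, but immediate freezing costs me little.

I'll request the homogenates now, and claim full-day coverage only if caseum stays above target under every factor in my range.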